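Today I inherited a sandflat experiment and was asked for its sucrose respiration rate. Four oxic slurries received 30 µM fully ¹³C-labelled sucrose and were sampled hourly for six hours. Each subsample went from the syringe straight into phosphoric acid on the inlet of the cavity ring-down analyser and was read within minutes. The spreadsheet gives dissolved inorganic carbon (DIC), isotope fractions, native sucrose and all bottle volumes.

The standard treatment is to fit labelled DIC against time, which goes wrong if cells keep respiring leftover substrate in stored vials. That can happen despite plenty of mercuric chloride, and it calls for paired frozen aliquots to check labelled carbon against substrate loss.

These subsamples, though, were acidified and read within minutes. There was no storage period in which extra ¹³CO₂ could build up, so each reading represents its bottle at the recorded time. The ordinary fit is appropriate, and I need no frozen series.

I will calculate excess ¹³C as DIC multiplied by the difference between the measured and natural ¹³C atom fractions. After accounting for withdrawals and headspace CO₂, I will regress it against time for each bottle, using the linear part of the curve. Then I will correct for slurry dilution and divide by the labelled fraction, 30/(30 + native sucrose in µM). I will report the mean of the four rates, with their spread, as sucrose carbon respired per volume of sediment per hour.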